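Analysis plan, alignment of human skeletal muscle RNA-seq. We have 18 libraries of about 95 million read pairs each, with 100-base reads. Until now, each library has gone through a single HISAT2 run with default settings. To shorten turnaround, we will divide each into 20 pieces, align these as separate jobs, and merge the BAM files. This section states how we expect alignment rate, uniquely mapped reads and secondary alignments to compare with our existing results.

We will align one library both whole and divided, calculating 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. We expect roughly 1–2% more unique reads and a tenth fewer secondary alignments. Alignment rate should rise by under 0.1 percentage point, concealing the change. HISAT2 learns splice sites from earlier reads, and these appear mainly to add alternative placements. Each piece learns fewer, so some multimapped reads look unique. We will not call that improved accuracy. These expectations rest on limited evidence, so our own comparison takes precedence.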